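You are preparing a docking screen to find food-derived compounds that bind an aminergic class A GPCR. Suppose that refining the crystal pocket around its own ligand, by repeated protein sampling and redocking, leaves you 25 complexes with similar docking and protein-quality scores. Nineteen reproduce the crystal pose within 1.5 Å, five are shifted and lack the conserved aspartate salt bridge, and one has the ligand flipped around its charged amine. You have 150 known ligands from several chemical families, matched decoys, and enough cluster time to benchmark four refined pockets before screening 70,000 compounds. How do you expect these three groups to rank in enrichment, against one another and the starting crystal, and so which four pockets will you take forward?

All 25 complexes score similarly, so the scores give you little basis for choosing. The tempting substitute is agreement with the crystal pose, but that describes the ligand, which you will delete before screening. Enrichment depends on whether the remaining pocket accommodates several chemical families better than their decoys.

The nineteen faithful complexes probably preserve the aspartate geometry and aromatic contacts. However, refinement around one ligand can tighten the pocket around that chemotype, so I would expect little average gain over the crystal. Their number shows that sampling converged, and probably means many are redundant.

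The flipped ligand looks more alarming than its pocket need be. Because it pivots around the charged amine, the essential anchor should survive, while the displaced rings may open space that other families use. It could be wrong as a pose and still useful as a receptor.

The five shifted complexes carry more risk, since refinement without the salt bridge may let the aspartate turn away. Yet a ligand moving off that residue does not mean the residue has become inaccessible. Where it still faces the cavity, new ligands can restore the contact. Since you need only the best pocket, one such distinct structure is worth more than a third near copy of the crystal. Extra room could admit decoys too, but your matched set should reveal that.

On average, I expect the faithful group and the crystal to be roughly tied, the flipped pocket close to them with a real chance of winning, and the shifted group last, with enough overlap that any group could supply the best model. Take forward two faithful pockets with the most different side-chain arrangements, the flipped pocket, and the shifted pocket with the best-preserved aspartate. As the one precaution, judge early enrichment with chemical families weighted equally, so that one large series cannot decide the result. I am fairly confident in that allocation, but have low confidence in the precise order.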